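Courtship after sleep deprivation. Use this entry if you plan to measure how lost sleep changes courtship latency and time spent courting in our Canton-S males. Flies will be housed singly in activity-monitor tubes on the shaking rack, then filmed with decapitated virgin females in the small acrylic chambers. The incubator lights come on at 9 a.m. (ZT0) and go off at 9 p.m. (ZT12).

A quick lights-off to lights-on run would wrongly suggest that sleep loss has no effect, because it barely changes morning courtship. Twelve hours at ZT16-ZT4 does reduce courtship, and sixteen hours impairs it severely.

1. Shake the deprived group from 9 p.m. to 1 p.m. (ZT12-ZT4), about 15 seconds per minute. The sixteen-hour duration is what secures a strong deficit.
2. Shake a control group from 5 a.m. to 1 p.m. (ZT20-ZT4), 30 seconds per minute. Both groups then receive four hours of actual shaking and have equal recovery time.
3. Keep a third group off the rack to provide the rested baseline.
4. Film all groups for ten minutes at about 1:30 p.m., so that time of day is matched.
5. Measure walking along with courtship, because deprived males still move but are slower.
6. Compare the deprived males with both controls. Expect the eight-hour group to court much more than they do, and report that gap as a deficit that the amount of shaking does not explain.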